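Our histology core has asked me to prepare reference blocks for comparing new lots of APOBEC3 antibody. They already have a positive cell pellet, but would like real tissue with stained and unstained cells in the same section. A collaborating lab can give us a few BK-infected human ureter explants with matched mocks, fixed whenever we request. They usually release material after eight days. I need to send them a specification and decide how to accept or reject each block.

APOBEC3 staining in these explants arises as the epithelium isolates and ejects cells in the late stage of infection. Most of the stained cells surround those being ejected and carry no viral antigen themselves. An eight-day block would therefore probably be blank and make good antibody lots look faulty. Accepting blocks on viral staining alone would fail too, as two-week tissue can be rich in large T antigen and VP1 yet barely show APOBEC3.

I will request fixation at roughly 21 days, with mocks alongside. To pass, a block must show inclusion-bearing or dissolving nuclei, VP1-positive cells exiting the surface and preserved epithelium around them. Our current lot must also stain the bordering cells above mock, with the pellet confirming the run.

Because the signal is patchy, I will locate foci at multiple levels and compare lots on consecutive sections.

Experience with this timing is narrow, so I will inspect one block first. Absent extrusion means requesting longer culture if the mocks tolerate it, while a stripped lining means requesting less.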